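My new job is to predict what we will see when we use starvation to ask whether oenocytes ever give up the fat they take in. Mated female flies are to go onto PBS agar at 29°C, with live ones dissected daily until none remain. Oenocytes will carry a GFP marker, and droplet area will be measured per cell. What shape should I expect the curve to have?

The obvious risk is confusing oenocyte droplets with those of the adjoining fat body, but the marker lets me separate them. I am less comfortable with "until none remain". It treats the end of life as the end of the process, although our deprivation alters more than energy supply. If anything else hastens death, the final stages simply never get observed.

On PBS, flies can die within a few days, sooner than their reserves demand. Oenocytes gain lipid for roughly three days, so I expect a rising curve that stops near its peak. We could easily conclude that these cells never part with their fat. Yet in longer fasts their droplets do decline, and small ones appear in nearby fat body after about day five.

I'll therefore ask for 2% agar containing the holidic diet's salts, trace metals and buffer alone. I can't say which ingredient helps, but it prolongs survival, at best to around ten days at this temperature. We should keep 15 females per vial, move them every second day, and use a pilot survival curve to set aside enough for dissections through day seven or beyond.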